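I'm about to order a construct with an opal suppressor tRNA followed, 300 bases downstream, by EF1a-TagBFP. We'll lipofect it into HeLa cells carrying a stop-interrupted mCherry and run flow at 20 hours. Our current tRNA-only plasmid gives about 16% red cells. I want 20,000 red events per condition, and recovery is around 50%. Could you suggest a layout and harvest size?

Reconsider the design before ordering. EF1a is a strong Pol II promoter, and placing such a cassette on the same molecule as a Pol III gene can lower the share of cells with readthrough severalfold. Your 16% could become less than 2%, with a convincing BFP population and normally bright red cells disguising the drop. A convergent layout is unlikely to rescue it.

1. **Order BFP as a separate plasmid.** Co-transfect it with your present construct, after checking whether that backbone contains a puromycin cassette or another Pol II unit.

2. **Have a fallback if linkage is essential.** Order a version with a weaker promoter and test whether it gives more red cells while keeping BFP detectable.

3. **Budget conservatively for any combined design.** Required cells equal target events divided by the product of red fraction and recovery. Your current rate implies 250,000 cells. Allowing a tenfold fall gives 20,000 ÷ (0.016 × 0.5), or 2.5 million per condition. Treat that as a placeholder.

4. **Start with five pilot conditions.** Use tRNA alone, tRNA plus separate BFP, the combined construct, BFP alone, and the combined construct with its Pol II cassette inactivated. The fourth defines background red signal, and the fifth tells transcriptional effects from plasmid length. Transfect equimolar amounts and bring all wells to the same mass with promoterless filler.

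5. **Read at 12 and 20 hours.** An early reading alone may understate the loss. Make red cells as a percentage of all live cells your primary result, and list red intensity separately. Recalculate the harvest from the 20-hour percentage.

I can't predict the exact penalty for your EF1a construct, as the evidence covers just one cell line and a few designs. Nor is full tRNA output guaranteed with two plasmids, so adopt the mixture once it holds up against tRNA alone.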